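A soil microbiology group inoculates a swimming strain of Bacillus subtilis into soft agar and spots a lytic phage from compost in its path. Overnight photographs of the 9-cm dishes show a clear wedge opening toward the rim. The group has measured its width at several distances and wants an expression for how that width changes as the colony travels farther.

Begin with what moves the cells. They consume attractant a and climb the resulting gradient with drift

u = χ∇ln[(1+a/a₋)/(1+a/a₊)],

where χ is chemotactic responsiveness and a₋ and a₊ are the sensing limits.

Killed cells consume nothing, so attractant remains inside the wedge. On each flank, u therefore gains an inward component. Gap width changes at the rate killing widens it minus the rate the flanks invade it. A straight-line fit assumes that this difference stays constant, but as the flanks turn, it can change sign. They can then rejoin, leaving a narrow infection traveling with the front.

A small dish may end before this happens. To calculate the width, use a reaction-diffusion-advection model with separate nutrient and attractant fields and L ≈ 1/CV² sequential infection stages, where CV is the latent period's coefficient of variation. Merging the fields or using one exponential stage can falsely preserve the wedge.

Check this host by imaging an oil-covered 24-cm plate for about 48 hours. Accept a final width only when it plateaus and infection speed matches front speed.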